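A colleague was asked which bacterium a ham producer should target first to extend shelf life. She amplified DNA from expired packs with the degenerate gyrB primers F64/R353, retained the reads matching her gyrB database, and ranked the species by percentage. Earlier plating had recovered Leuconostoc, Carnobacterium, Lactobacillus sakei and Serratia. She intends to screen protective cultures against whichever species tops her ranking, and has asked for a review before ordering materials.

Redo the ranking before choosing a target. These primers also amplify the paralogue parE, which supplies roughly 60–95% of Leuconostoc and Carnobacterium reads. Her filter shrinks those counts severalfold while costing L. sakei little and Serratia nothing, so she could screen against the wrong organism. She should reassign the unfiltered reads against references for both genes, add each species' gyrB and parE reads, and divide by the sample's total for both. The sums need no halving. They are semiquantitative, so she should confirm the leading candidates by species-specific qPCR.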